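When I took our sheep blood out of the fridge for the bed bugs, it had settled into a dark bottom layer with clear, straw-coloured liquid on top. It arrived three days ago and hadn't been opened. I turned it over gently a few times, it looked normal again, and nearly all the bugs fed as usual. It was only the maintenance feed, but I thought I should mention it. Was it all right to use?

Yes, it was fine to use. Red cells settle whenever defibrinated or anticoagulated blood stands in the fridge, leaving the serum or plasma on top. A clear, straw-coloured layer is a good sign, because it means the cells haven't broken down. Turning it over gently was exactly right, as shaking can damage them.

Keep it at about 4°C, mix it the same way before each feed, and warm only what you need. It's worth glancing at the top layer before you mix. A slight pink tinge is common as blood ages, but replace the bottle if that layer turns deep red or newly cloudy, or if you notice clots or a bad smell.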